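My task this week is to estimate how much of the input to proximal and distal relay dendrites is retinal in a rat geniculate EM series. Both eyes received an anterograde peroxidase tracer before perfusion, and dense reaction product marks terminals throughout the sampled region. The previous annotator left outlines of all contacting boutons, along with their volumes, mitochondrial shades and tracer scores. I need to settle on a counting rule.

Large geniculate boutons with pale mitochondria can belong to interneuron dendrites as well as to retinal axons. Those dendritic terminals, the F2 boutons, can swell a count based on appearance. How often they do so is unsettled and differs between labs, so in an unlabeled series I would find out by looking for synapses onto each candidate and following it to its parent.

Here, though, the tracer traveled from the eyes, which gives me direct evidence of origin. A pale F2 bouton will lack reaction product and stay out of my numerator. Tracing every labeled terminal would spend days answering a question that the injection has already answered.

I will use the ordinary rule, then. A bouton counts as retinal if it shows tracer across neighboring sections, however small it is. For each branch order, I will divide that count by all boutons contacting those segments, keeping dendrite types separate. I will call the result the tracer-labeled retinal fraction and go straight on to the proximal and distal comparison.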